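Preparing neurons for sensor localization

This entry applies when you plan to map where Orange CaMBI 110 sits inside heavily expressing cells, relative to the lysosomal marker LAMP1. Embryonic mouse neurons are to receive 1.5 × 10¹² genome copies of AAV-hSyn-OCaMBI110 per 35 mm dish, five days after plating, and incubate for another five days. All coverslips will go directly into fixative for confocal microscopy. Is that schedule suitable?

Yes. Five days is a problem for live calcium imaging, because the sensor is extensively punctate by then and punctate neurons are dim and unresponsive in bioluminescence. Such recordings call for BRIC or a day 4 session. These coverslips need no calcium response, and the puncta are among the structures you want to map.

1. Keep Orange CaMBI 110 and the planned dose, since its distribution is the subject.
2. Incubate until day 5 after transduction, which provides plenty of puncta to examine.
3. Fix, permeabilize and block as usual, to preserve the cells and admit the antibody.
4. Stain LAMP1 with a spectrally distinct label, and include single-label controls so that bleed-through isn't mistaken for overlap.
5. Image punctate cells along with diffuse ones, because omitting them would misrepresent where the sensor goes.
6. Measure overlap in single optical sections, so that objects at different depths stay separate. Collection at degradation sites is only one possible account of the puncta, so score those outside lysosomes as carefully as those inside.

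Go ahead with fixation on day 5.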